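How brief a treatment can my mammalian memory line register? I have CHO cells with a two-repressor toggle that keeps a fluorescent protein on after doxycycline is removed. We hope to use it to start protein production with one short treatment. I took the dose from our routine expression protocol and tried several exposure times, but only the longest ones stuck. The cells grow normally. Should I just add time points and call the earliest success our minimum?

That would give you the minimum at that dose only. Routine expression doses are picked for prolonged exposure and can be much too low for a pulse. More doxycycline may shorten the required time severalfold. Support for this comes from limited bacterial work, so check it in your line and do not assume bacterial timings.

Set up a plate with 1, 2.5, 5 and 10 times your dose. At each, try 15, 30 and 60 minutes, a few longer times, and one that already works. Monitor growth throughout.

Wash twice and culture without drug for several doublings. Doxycycline can linger, so also pulse cells lacking the feedback repressor. If they stay bright, you cannot yet claim memory. Gate on untreated cells, since switched cells may be dimmer than continuously treated ones.

For each dose, pick the shortest exposure that gives the fraction production requires. Stop escalating at a plateau or toxicity, refine nearby, and confirm persistence in production conditions. Quote exposure, dose, fraction on and time since washout together.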